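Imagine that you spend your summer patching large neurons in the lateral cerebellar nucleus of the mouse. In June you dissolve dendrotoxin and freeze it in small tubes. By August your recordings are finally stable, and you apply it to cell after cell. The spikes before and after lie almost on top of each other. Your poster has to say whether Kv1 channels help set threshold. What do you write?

Dendrotoxin can lose strength within weeks, even when you follow the supplier's directions and keep it frozen. So you cannot yet write that the channels do nothing. Every August cell received the same doubtful reagent, and averaging them only makes a biased answer more precise.

Take one of those tubes, use the same rig, and record spontaneous inhibitory currents from Purkinje cells. If the currents increase, your summer's work has support. If they do not, or you cannot check, start again with fresh toxin and finish in about four weeks. That interval is a cautious guess from limited experience, which is why you run the control anyway.

Now consider how little you are looking for. Threshold falls by roughly 1.5 to 4 mV. If the cell also depolarizes, sodium channels inactivate and push threshold back up. You therefore block fast synapses, inject current to recover the original interspike voltage, and only then compare averaged spikes. Without verified toxin and a tight confidence interval, your poster should give the stock's age and leave the question unresolved.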